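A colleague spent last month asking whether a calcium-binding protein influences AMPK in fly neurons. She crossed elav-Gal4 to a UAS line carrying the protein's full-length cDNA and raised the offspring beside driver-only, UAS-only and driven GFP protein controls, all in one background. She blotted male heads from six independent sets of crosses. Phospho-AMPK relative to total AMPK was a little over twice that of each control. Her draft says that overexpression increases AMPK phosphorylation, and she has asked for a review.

Comparing driven flies with their parental controls is standard practice, and it has a flaw when the transgene is an RNAi hairpin. Hairpin expression in neurons can itself raise head phospho-AMPK by a factor of about two or three, so a knockdown has to be judged against a driven hairpin with no fly target. Her transgene, however, is a protein-coding cDNA. No RNAi is being induced, so that concern does not apply and the standard comparison stands.

Her controls suit the question. The driver-only flies account for Gal4, the UAS-only flies account for the insertion and any leaky expression, and the GFP flies account for making an extra protein in neurons. She can finish the work in the normal way.

1. She should verify that the calcium-binding protein is elevated in the driven heads, using an antibody or, failing that, transcript levels.
2. She should check that each gel carries all four genotypes and that no quantified band is saturated.
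3. She should keep phospho-AMPK divided by total AMPK as the outcome, and show total AMPK against a loading control so that readers can see whether the denominator moved.
4. She should count each independent cross once, averaging any technical repeats.
5. She should fit the log ratios with genotype as a factor and the set of crosses as a block, then compare overexpression with each control, allowing for multiple comparisons.
6. She should plot all replicates and give each fold change with its confidence interval.

If those intervals all lie above one, her sentence can stay as written. It properly describes what extra protein does, without claiming that the protein acts directly on AMPK or is required at its normal level. She should specify that the measurement came from whole male heads. No additional crosses are needed to support this conclusion.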